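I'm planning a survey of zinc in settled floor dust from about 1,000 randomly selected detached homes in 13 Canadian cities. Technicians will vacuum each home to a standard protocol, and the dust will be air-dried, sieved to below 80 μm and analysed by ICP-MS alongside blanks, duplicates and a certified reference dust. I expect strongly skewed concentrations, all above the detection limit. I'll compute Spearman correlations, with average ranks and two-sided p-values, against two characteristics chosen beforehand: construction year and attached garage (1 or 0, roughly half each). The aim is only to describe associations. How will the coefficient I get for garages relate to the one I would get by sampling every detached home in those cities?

Let's start with what the coefficient measures. With average ranks, every home without a garage gets one rank and every home with a garage gets another, which simply rescales our 0 and 1. So we are correlating zinc rank with group membership, and the result reflects the difference in mean zinc rank between the groups. The skew does no harm, and we have no pile-up at the detection limit.

We might worry that so many ties could produce significance that a proper two-group test would not support. But if we write out the tie-corrected Mann-Whitney statistic, its z value is our coefficient times the square root of n minus one. With about 500 homes per group, the two p-values will be practically identical. The ties do cap the coefficient at about 0.87 for an even split, but the same cap applies to the full population, so it opens no gap between survey and census. We just need to calculate the Pearson correlation of the average ranks, since the shortcut formula using squared rank differences assumes no ties.

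Next we can ask whether our homes represent that population. Equal quotas from cities of very different sizes could shift the pooled coefficient if zinc and garage prevalence also varied substantially by city, and we would then need weights. Nothing you describe suggests such quotas, so we can take the random selection as it stands. Garages may also track construction year, but that association would be present in the census too, and we are making no causal claim.

We should therefore expect an essentially unbiased estimate of the coefficient from measuring every detached home by the same protocol. For a weak or moderate association, the standard error is roughly 0.03, so about 95% of such surveys would land within 0.06 of the population value, on either side.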